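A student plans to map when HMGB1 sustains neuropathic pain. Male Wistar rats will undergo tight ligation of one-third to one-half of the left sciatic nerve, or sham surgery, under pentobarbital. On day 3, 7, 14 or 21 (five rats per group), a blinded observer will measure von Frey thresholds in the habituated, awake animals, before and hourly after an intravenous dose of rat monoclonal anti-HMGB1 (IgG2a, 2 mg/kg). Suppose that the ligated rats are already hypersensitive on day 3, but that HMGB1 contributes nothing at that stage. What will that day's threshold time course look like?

An antibody can relieve pain through HMGB1 only if HMGB1 is helping to maintain that pain. On day 3 the hypersensitivity is sustained by other mechanisms, so neutralising HMGB1 removes nothing that is holding the threshold down.

Could the immunoglobulin itself raise thresholds and imitate relief? A rat of roughly 250 g receives 0.5 mg, while its plasma already contains tens of milligrams or more of its own IgG. This is a tiny addition of same-species protein, and the general anti-inflammatory effects of immunoglobulin typically need doses hundreds of times higher. Restraint and injection can cause some stress analgesia, but after brief handling of habituated rats this should have largely faded by the first hourly reading. Neither is likely to lift a neuropathic threshold appreciably.

The ligated rats will therefore start with left hind paw thresholds well below those of the shams. With five animals per group, the hourly means will wobble a little, but there should be no consistent rise towards sham values and no peak followed by a decline. The shams will stay near their own higher baseline.

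**The day 3 time course will be essentially flat, with the ligated rats remaining at their low pre-dose threshold at every hour after the antibody.**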